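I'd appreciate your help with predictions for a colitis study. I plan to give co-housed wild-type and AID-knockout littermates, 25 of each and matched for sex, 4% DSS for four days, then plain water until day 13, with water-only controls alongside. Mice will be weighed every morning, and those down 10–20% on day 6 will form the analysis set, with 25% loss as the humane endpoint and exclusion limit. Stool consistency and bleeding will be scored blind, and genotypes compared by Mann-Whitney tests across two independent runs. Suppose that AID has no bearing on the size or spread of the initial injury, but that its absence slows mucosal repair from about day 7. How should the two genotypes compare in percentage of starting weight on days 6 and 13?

The day 6 window deserves a look first, because it selects on weight. To create a false recovery difference, it would have to select differently from the two genotypes. With the same size and spread of initial injury, and repair diverging only afterwards, it takes equivalent mice from both. Regression towards the mean should also be shared.

DSS does more than injure epithelium, since it can alter drinking and the microbiota, while daily handling adds some stress. However, your littermates share bottles, cages and handling, and any effect on initial injury is equal under your supposition. Weight commonly keeps falling for a few days after withdrawal, so day 6 need not be the lowest point.

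That makes the 25% limit relevant. If more knockouts reach it, excluding them will shrink the day 13 difference. Erasing the difference would take substantial, uneven losses, so report removals by genotype.

I expect the genotypes to be indistinguishable on day 6, both at roughly 85% of starting weight and necessarily within 80–90%. By day 13, wild-type mice should be back near their starting weight, while knockouts remain lower, by an amount that depends on how much repair is slowed. That gap would fairly reflect impaired recovery.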